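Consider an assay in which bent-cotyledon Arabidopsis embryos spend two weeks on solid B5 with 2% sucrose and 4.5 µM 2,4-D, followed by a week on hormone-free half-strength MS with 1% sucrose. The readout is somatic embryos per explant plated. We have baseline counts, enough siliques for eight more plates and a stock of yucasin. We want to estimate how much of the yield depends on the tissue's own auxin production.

Most people would dissect straight onto yucasin and divide the treated yield by the control yield. To see what this measures, let S be the fraction of explants surviving and E the mean number of embryos per survivor. Dead explants contribute nothing, so yield is Y = S × E, and

Y(treated) / Y(control) = [S(treated) / S(control)] × [E(treated) / E(control)].

Our question concerns only the second factor. Immediate exposure, however, can drive S(treated) to zero. Yield then vanishes and E(treated) cannot be estimated, however well the controls do.

We therefore need exposure to begin late enough for survival but before new embryo identity appears, around day 6. One inhibitor-free day meets both conditions. Plate everything without yucasin, then transfer on day 1 to 50, 100 or 150 µM, or to matched 0.1% DMSO. Measure S and E separately, and compare E at a dose where S stays high.

The early lethality comes from a single laboratory and has no established mechanism. A spare plate treated from dissection lets you check it.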